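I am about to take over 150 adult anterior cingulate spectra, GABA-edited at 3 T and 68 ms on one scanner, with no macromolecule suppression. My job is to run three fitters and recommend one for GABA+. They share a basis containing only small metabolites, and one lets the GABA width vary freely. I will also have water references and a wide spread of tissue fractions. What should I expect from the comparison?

The free-width fitter may well look best, and I should be wary if it does. With nothing representing macromolecules, GABA can expand over the 3.2 ppm feature and wipe it from the residual. Such a fit can follow grey matter worse than its messier rivals. Not every fitter does this, so I need to see what mine actually cover.

I'll first give all three a 3.0 ppm Gaussian, two protons in scale and 14 Hz in full width at half maximum, and add its estimate to GABA's. I shouldn't expect better tracking from fitters that were behaving already. Then I'll lay the components, baseline and residual over the mean spectrum from 2.8 to 3.4 ppm. Spill onto 3.2 ppm means trying a width cap on about 20 spectra, and a baseline creeping into the peak means stiffening it. If people swap ranks, I'll redo the lot and report both.

For support, I can rank-correlate grey matter fraction with water-referenced values, without tissue correction, scaling each method to the global median and dropping bivariate outliers. That can miss a bent baseline, so I'll recommend only a fitter whose overlay passes both checks.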